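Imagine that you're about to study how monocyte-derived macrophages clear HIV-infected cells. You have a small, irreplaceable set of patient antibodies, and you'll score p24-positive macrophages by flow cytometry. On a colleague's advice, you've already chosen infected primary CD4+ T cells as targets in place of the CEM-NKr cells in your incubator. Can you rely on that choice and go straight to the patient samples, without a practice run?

No, you can't. Your colleague's advice comes from monocytes, where primary targets can give clear uptake while CEM-NKr cells give none that is measurable. Even there, labs disagree, and the pattern hasn't been established for macrophages. Primary cells are a sensible first choice, but if your patient samples all read negative, you wouldn't know whether to blame the antibodies or the assay.

So spend some control antibody first. Take one batch of macrophages and offer it each infected target, in separate wells, coated with a known active antibody, an irrelevant one or nothing. Begin with the monocyte conditions of three labeled effectors per target for three hours at 37°C. Stain surface CD3 to reveal attached T cells, then stain inside for p24. Your uncoated wells set the gate, and your signal is the active percentage minus the irrelevant percentage.

If you get nothing with either target, investigate antibody binding and the macrophages' Fc receptors. If both work, take your pick. If just one works, commit your patient samples to that one.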